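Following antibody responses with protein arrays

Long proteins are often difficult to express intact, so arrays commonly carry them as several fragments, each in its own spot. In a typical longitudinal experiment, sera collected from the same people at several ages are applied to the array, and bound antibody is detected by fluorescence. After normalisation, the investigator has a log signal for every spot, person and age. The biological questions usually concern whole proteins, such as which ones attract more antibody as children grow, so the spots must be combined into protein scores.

The brightest fragment is an appealing score because it preserves a response confined to one region. For comparing ages, however, it has a weakness. An immunodominant fragment may level off early, for biological reasons or because the assay saturates, while the rest continue to develop. The maximum then records little change. Since the same fragment leads throughout, a check for changes of leader finds nothing wrong.

Begin by asking whether the fragments move together. For each person and protein, compute Pearson correlations across ages between all fragment pairs, then average over pairs and people to reduce noise. Real antigens should generally give higher averages than proteins near background. A brightly bound protein that does not deserves attention.

Next, plot its fragments against age and examine the raw intensities for a ceiling. The crucial distinction is between a high, flat fragment with changing neighbours and a lone responder with silent neighbours. For an unsaturated lone responder, the maximum remains suitable. For parallel fragments, the choice hardly matters.

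When a dominant fragment does conceal change, add the log signals of all k fragments and divide by k. Use the same set at each age, and leave single-spot proteins as they are. The dominant fragment belongs in this mean, because persistent brightness may reflect the strongest real response. Where possible, test it with human monoclonal antibodies of unrelated specificity, whose failure to bind argues against nonspecific capture.

Simple arithmetic shows the trade. If the leader stays flat and on top while all the others gain d log units, the maximum gains nothing and the mean gains d(k−1)/k. If only one fragment responds, the mean shrinks its gain to d/k.

Finally, compare the mean, maximum and individual trends. Should the mean remain almost flat, also describe the dominant region and the remainder separately. The evidence for this masking is narrow and the role of saturation unproven, so examine your own antigens before assuming it.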